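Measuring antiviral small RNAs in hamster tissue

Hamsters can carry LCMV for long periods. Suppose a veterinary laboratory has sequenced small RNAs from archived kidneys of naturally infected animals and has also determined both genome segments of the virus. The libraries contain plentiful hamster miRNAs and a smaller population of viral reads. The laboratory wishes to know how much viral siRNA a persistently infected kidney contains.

Length alone cannot settle this question. LCMV yields abundant 5′-end fragments bearing one G that the template does not encode. Most are 20 nt long, but related fragments reach the 21–23-nt range used to count siRNAs. They seem to form largely without Dicer, and purifying RISC does not remove them.

Use a local aligner, since end-to-end alignment can discard these reads or disguise the G as a mismatch. Allow three soft-clipped bases at most, and measure the whole read. Inspect the commonest viral reads at all four segment ends, looking for an extra leading G, or a trailing C in reverse-strand records. If the reference includes that base, it will appear as a match.

Put these reads in their own category. Do not mask the ends, which are also rich in probable Dicer products. Express the remaining 21–23-nt viral reads per million hamster miRNA reads, and give the inclusive figure alongside. Treat them as candidates unless both strands peak near 22 nt. This precaution rests on limited evidence, so confirm the pattern in the kidney reads themselves.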